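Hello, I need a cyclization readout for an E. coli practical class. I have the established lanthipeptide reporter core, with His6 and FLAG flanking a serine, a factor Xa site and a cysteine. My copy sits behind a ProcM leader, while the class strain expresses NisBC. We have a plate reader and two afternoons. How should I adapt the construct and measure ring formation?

You're pairing a tagged molecule with a different enzyme, and an attachment's effect can depend on its surroundings. Two peptides can even seem to mix differently in fibers when their dyes are exchanged, probably because each dye perturbs each peptide differently.

For trouble here, the enzyme must be intolerant of the tag, as ProcM can be of FLAG. Your strain has NisBC, which is known to cyclize this very core well.

So keep both tags and simply install the nisin leader. Capture by one tag and detect the other, then express the factor Xa-digested signal as a percentage of the mock-digested signal, with the usual synthetase-free background control.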